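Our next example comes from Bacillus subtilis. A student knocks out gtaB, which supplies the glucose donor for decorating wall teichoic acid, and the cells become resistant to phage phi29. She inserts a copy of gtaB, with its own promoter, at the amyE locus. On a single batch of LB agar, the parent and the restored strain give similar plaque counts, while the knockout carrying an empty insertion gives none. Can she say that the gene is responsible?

Yes, she can. You may be hesitating because this is a sugar-metabolism gene, and you remember that such mutants can sometimes be rescued by what we feed them. That becomes a problem when we drive the replacement gene with a sugar, such as xylose or arabinose. Adding the inducer then changes the diet along with expression, and either change might bring the plaques back.

But look at what drives her copy. It runs from its own promoter. She added no inducer, and all three strains grew on the same agar. The difference between the resistant knockout and the sensitive restored strain is the gene.

So we analyze this in the normal way. Count plaques at a dilution where they are well separated, convert the counts to titers, and divide each strain's titer by the parent's. The restored strain has an efficiency of plating near one, and the knockout falls below the detection limit. After confirming this with independent cultures, she should report that gtaB complements the defect on LB.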